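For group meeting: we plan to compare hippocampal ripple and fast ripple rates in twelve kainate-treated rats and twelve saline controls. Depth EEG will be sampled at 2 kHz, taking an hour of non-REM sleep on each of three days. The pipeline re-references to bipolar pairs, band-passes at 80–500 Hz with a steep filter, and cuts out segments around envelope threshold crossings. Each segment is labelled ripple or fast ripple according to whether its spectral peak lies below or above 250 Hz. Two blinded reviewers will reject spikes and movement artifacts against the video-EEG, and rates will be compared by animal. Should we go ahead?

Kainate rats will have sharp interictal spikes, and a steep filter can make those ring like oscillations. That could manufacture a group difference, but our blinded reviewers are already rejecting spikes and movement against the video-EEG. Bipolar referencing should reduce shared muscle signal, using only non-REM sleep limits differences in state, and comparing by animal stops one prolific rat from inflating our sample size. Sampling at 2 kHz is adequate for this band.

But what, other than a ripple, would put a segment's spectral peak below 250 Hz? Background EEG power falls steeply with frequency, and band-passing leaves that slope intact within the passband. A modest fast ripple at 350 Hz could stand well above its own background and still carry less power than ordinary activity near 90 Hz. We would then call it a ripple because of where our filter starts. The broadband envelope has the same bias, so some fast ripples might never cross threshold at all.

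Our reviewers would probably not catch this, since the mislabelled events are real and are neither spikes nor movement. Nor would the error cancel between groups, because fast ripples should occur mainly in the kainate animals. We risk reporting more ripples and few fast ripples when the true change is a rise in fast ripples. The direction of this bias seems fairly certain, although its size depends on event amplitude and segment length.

That covers faster events landing in the ripple column, but the same question applies from below. Our rule calls everything under 250 Hz a ripple and trusts the filter to exclude slower events. Filters remove frequencies, however, and a short burst contains a wide range of them. The upper flank of a strong 65 Hz gamma burst could trigger detection, look perfectly physiological to the reviewers, and show an apparent peak just above 80 Hz. Correcting the background slope would not restore the peak we had cut away. Only our own data can show how much this inflates ripple counts.

We should record as planned, but classify each detection from a short-window spectrum of the unfiltered EEG at its envelope maximum. We will judge both detections and peaks against event-free background so that small fast ripples can compete, and extend the peak search to roughly 40 Hz after dealing with mains interference. Anything peaking under 80 Hz goes into its own gamma count before we compare animals.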